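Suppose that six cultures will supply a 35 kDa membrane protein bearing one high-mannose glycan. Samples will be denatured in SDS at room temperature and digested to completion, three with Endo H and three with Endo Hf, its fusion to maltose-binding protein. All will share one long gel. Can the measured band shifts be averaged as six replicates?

Aggregation on boiling is no concern, because nothing is boiled. The plan does, however, treat the products of two enzymes as interchangeable. That can fail when they differ chemically, even slightly, since mobility depends on more than mass. The single GlcNAc left by Endo H adds only 0.2 kDa, yet such a protein can run visibly above its PNGase F product. Adjacent lanes of those two digests therefore test whether a gel distinguishes one sugar from none.

Such a gap requires different products. Endo H and Endo Hf cut the same bond and leave the same GlcNAc, so all six digests contain the same species. Measure each shift against its untreated sample, and report the mean and spread of all six.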